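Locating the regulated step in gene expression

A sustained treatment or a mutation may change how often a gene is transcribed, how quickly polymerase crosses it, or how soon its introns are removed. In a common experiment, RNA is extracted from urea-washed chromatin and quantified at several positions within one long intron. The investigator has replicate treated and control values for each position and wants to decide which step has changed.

Reading a flat treated/control ratio as a pure initiation change can miss much faster splicing. Washed chromatin may retain excised introns, or lariats. If these decay slowly from the 5' end, their 3'-weighted signal can cancel the nascent gradient, so a splicing change shifts every position equally. Such cancellation is unlikely in typical long mammalian introns.

1. Measure the same amplicons in total RNA, preferably from the same harvest.

2. Calibrate across amplicons and inspect control total RNA before taking ratios. A 5'-to-3' decline means lariat degradation outpaces elongation, so a total RNA ratio rising toward the 3' end indicates slower splicing. If the control rises, that same ratio suggests faster splicing. Slower elongation makes the ratio fall, while initiation alone leaves both fractions' ratios flat.

3. Constrain elongation by polymerase profiling. The fold change in termination-window reads divided by gene-body reads estimates the speed change, provided termination dwell time is constant.

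4. Fit both ratio profiles jointly, using replicate errors and this model:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. The retained fraction f is 1 for total RNA. Estimate one chromatin f across conditions, plus fold changes in F and ks. Allow separate initiation changes for separate experiments, inspect the posteriors, and vary the assumed baseline rates.

5. Fit total RNA alone and predict chromatin with f = 0. A predicted decline missing from the data suggests retention. This check matters because evidence for retention is sparse and indirect.

6. Compare spliced/unspliced ratios, which equal splicing rate divided by mRNA decay rate, measuring half-life in both conditions.

The model requires steady state, little termination within the intron and unchanged lariat degradation, so test whether slower degradation could explain a rise. Trust the direction of a processing change more than its size.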